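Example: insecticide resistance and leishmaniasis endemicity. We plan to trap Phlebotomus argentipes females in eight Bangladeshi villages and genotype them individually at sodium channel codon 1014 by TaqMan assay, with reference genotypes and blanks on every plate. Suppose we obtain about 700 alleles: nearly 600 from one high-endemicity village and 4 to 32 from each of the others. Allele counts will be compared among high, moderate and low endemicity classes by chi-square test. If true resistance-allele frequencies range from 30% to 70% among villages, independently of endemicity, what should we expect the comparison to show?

Let's ask what the chi-square actually responds to. It detects differences in pooled allele frequency that exceed the noise expected from independently drawn alleles. Our plate controls protect the genotypes, but endemicity belongs to villages, and alleles from one village share its local frequency.

One village supplies about 85% of our alleles, so the high class is essentially that village, measured very precisely. The other two classes share at most about 100 alleles. If the big village happens to sit at 65% and the rest average 50%, the test sees an endemicity effect.

Is that large enough to matter? Let's remove any true association and estimate roughly. Comparing 600 alleles with 100, the test assumes a standard error of about 5 percentage points, so gaps of 11 to 13 points start looking significant. But frequencies spread evenly from 30% to 70% have a standard deviation of about 12 points. Adding variation among the smaller villages and sampling noise, our actual gap has a standard deviation near 14 points. Chance differences between villages will routinely cross the threshold.

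So we should expect a spuriously significant result roughly 40% to 50% of the time, rather than 5%, sometimes with a very small p-value. Its direction will mostly depend on whether the big village happens to have high or low resistance. We should report frequencies and intervals by village, and use a village-level permutation test or a binomial model with a village random effect. Eight villages give little power, so further effort should go into more villages per class, sampled more evenly.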